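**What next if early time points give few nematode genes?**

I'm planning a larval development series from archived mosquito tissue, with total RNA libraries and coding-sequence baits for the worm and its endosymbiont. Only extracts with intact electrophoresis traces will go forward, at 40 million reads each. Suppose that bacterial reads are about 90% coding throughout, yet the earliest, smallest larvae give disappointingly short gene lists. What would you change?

**Best answer**

Degraded RNA would be most people's first guess, but you are screening that out.

Notice instead that your evidence of successful enrichment would come from a different target than the one in trouble. Selectivity needn't transfer, and the less there is of something, the more any surviving background can dilute it.

Here the bacterium would be reassuring you while rRNA possibly swamped the youngest worms. Genes could then seem to switch on during development simply because bigger larvae give more usable reads.

Bait capture can leave a eukaryote still in need of poly(A) selection. With total RNA, reckon on about 30% of worm-mapped reads being coding, falling to 20% when the worm is scarce. Selected libraries give nearer 50%. Those are rough figures, the cause hasn't been identified, and results elsewhere go both ways.

So inspect the earliest sample, aligned to all three genomes at once. Keep multimapping reads, because dropping them conceals repeated rRNA loci. If rRNA dominates, remake the worm libraries with poly(A) selection at every time point, so that they remain comparable. If no RNA is left, allow up to about six times the sequencing that selected libraries would need. Either way, subsample to see whether gene detection plateaus.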